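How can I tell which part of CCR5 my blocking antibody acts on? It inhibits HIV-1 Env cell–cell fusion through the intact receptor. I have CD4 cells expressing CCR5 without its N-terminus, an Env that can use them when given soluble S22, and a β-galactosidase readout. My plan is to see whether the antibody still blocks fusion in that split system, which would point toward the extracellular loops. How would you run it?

First get strong rescue without antibody, because you cannot interpret inhibition of a signal that barely clears background. The obvious approaches are to mix everything at 37°C, or to pair the cells in the cool and add S22 shortly before warming. For one Env at least, those give about the same result, and keeping peptide present for the entire cool hold gives severalfold more fusion.

1. Prepare truncated-receptor targets, intact-receptor targets and controls without Env. Check surface expression, since nearly complete rescue may need plenty of truncated receptor.
2. Add 200 μM S22 at the moment you combine the cells. This timing matters most, because the gain comes from time spent with peptide during the hold.
3. Keep the peptide present for 2 h at 27°C, then incubate for 2 h at 37°C and read the reporter.
4. In parallel, incubate directly at 37°C with the same dose. Include no-peptide wells on both schedules. Envs differ, so keep the hold if it clearly increases your peptide-dependent signal, and otherwise omit it.
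5. Using the chosen schedule, pretreat targets with an antibody dilution series or an isotype control, and leave the antibody in. Treat intact-receptor targets alike, with and without S22.
6. Subtract matching no-peptide signals from the truncated-receptor wells. Calculate inhibition as 1 minus the ratio of the corrected antibody signal to the corrected isotype signal. Use the no-Env background for intact-receptor wells.
7. Stain both target lines with the antibody, without peptide, by flow cytometry. An antibody against the N-terminus might be soaked up by free S22, so the fusion result alone can be ambiguous.

If the antibody binds the truncated receptor and blocks a robust rescue signal, pursue the loops. If it binds only intact CCR5 despite comparable expression, and S22 relieves its block there, map the N-terminus next.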